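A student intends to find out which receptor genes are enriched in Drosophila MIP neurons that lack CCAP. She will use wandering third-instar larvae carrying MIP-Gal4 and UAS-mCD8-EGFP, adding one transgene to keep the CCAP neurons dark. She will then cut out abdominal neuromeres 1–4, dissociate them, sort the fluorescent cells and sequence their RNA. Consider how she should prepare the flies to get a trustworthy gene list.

**Why could the obvious transgene, CCAP-Gal80, spoil her list?**

It leaves some EGFP in the CCAP neurons of these segments at this stage. They could be sorted with her targets and contribute their own receptor transcripts.

**What should she use?**

She should use Burs-Gal80 or Pburs-Gal80. These neurons also express bursicon, and either line suppresses their EGFP.

**What comes before sorting?**

She co-stains wandering larvae for EGFP and MIP, alongside no-Gal80 controls. Once the unwanted cells show MIP without EGFP in all four neuromeres, and her targets stay green, she sorts.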